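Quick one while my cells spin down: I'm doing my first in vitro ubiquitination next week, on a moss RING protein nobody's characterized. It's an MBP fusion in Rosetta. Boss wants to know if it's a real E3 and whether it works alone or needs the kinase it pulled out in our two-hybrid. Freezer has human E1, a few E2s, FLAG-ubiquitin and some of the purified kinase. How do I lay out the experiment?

Test autoubiquitination first, then add the kinase. In 30 µl, combine 50 to 100 nM E1, 0.5 µM E2, 1 µg MBP fusion and 5 µg FLAG-ubiquitin in 50 mM Tris pH 7.5, 5 mM MgCl2, 2 mM ATP and 0.5 mM DTT. Incubate for 90 minutes at 30 °C. Try all your E2s, especially any UbcH5, which works with many plant RINGs.

Run the complete reaction beside ones lacking E1, E2, E3 or ATP, plus MBP alone. Stop with reducing sample buffer, run 8% gels and blot for FLAG and MBP. A high molecular weight smear only in the complete reaction indicates E3 activity. Confirm it later by mutating a zinc-binding cysteine.

Next compare RING alone, RING plus equimolar kinase, and kinase without RING at 0, 15, 45 and 90 minutes, even if the RING alone was inactive. Blot for the kinase too, since extra smear could mean it's a substrate. If it stimulates activity, a kinase-dead version separates phosphorylation from binding.

E. coli may phosphorylate your protein enough to activate it, so before saying it works alone, treat some with lambda phosphatase, repurify and check by phospho-Ser/Thr blot. Compare untreated, mock-treated, dephosphorylated and kinase-rephosphorylated protein. Activity that falls and then returns probably depends on phosphorylation.

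Keep EDTA out of your prep, including the usual amylose column buffer, because RINGs need zinc. Borrow a known E3 as a positive control, and if only that works, try Arabidopsis UBC8 before calling yours inactive.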